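What connects today's two readings? In mouse marrow cultures, one progenitor yields its dendritic cells within a week. Another peaks after two weeks, probably because it has more stages to pass through, and so looks barren at the standard harvest.

Enzymes that burst bacteria are scored by how they clear a cloudy suspension. Some mutants do little for an hour and then clear it rapidly, so a brief run calls them inactive. Both assays stop when the fast case finishes.

Now for my own job.

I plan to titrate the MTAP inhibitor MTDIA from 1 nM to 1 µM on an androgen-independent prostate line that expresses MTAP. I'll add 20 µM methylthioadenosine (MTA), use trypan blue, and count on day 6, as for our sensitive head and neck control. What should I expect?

I have also let the quick case decide when to stop, which makes lateness look like failure. My prostate cells could be the second progenitor or the lagging enzyme, though the mechanisms differ. I expect a good control curve beside a flat prostate curve, and I might wrongly drop the line.

The particular fact I need is that such lines can show nanomolar IC50s by day 12, possibly having compensated at first with more MTAP. I'll run twelve days, replenishing inhibitor and MTA every 48 hours, and counting and replating on days 4, 8 and 12 against MTA-only controls. If the IC50 is still moving down, I'll continue. An early flat curve goes in my notebook as unresolved.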